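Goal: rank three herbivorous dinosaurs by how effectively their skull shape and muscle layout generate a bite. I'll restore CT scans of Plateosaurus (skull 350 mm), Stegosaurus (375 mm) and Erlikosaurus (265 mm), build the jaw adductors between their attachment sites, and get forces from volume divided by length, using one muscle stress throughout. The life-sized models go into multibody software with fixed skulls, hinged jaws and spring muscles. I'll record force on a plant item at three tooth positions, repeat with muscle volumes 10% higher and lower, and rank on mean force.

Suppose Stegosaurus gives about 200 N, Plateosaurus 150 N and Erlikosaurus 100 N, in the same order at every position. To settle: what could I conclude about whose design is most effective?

The obvious reading is that Stegosaurus has the most effective design and Erlikosaurus the least, since the order holds at every tooth position.

However, life-sized models combine design with size. Muscle volume divided by length is an area, so with one muscle stress, an unchanged design bites harder in proportion to length squared. The Stegosaurus skull is about 1.42 times as long as that of Erlikosaurus, which alone predicts twice the force. That is the entire gap between them.

Scaling all three to a 375 mm skull gives roughly 200 N for Stegosaurus, 200 N for Erlikosaurus and 170 N for Plateosaurus. Erlikosaurus moves from last to joint first. Plateosaurus falls about 14% short, close enough for the ranges from 10% changes in muscle volume to overlap. Those sensitivity runs would not expose the problem at life size, because each retains the size differences.

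Skull length is only a rough size measure for such differently shaped heads. I should rerun the models scaled to a common skull surface area, with muscles scaled accordingly, and also report bite force divided by total muscle force at each position to compare leverage.

The raw forces therefore support only a ranking of absolute bite strength. They do not show that Stegosaurus has the most effective design, and for its skull length Erlikosaurus does just as well.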